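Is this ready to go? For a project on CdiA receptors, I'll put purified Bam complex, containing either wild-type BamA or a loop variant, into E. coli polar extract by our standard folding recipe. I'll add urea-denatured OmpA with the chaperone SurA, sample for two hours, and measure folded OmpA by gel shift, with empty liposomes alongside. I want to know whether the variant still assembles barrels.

BamA, extract and a CdiA project together may ring a bell, since conditions proven for one function can fail for another. Extract supports barrel folding but gives no detectable CdiA cleavage, probably because CdiA only docks on BamA and must insert itself.

That trap requires a change of function between the precedent and the experiment. Your substrate is OmpA, and there is no CdiA in the tube. You are measuring the very activity that this lipid is known to support.

Go ahead with the extract. Match the amounts of the two complexes, and compare the folded fraction over time against your empty liposomes, as planned.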